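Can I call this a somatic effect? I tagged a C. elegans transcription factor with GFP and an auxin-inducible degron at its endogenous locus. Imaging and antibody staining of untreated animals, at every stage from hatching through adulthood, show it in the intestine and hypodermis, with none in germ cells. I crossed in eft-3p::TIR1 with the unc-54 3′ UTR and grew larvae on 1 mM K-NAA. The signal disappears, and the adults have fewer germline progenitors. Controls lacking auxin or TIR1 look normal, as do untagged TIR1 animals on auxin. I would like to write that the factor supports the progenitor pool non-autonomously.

**Best answer:** Data like these arise when TIR1 and auxin destroy a tagged protein wherever all three meet. The phenotype therefore comes from cells that had the protein to lose.

That can complicate things with your driver. Although designed for the soma, it can strongly deplete targets in germ cells, probably through weak germline TIR1 expression. For a protein present in both compartments, you would need to measure it in germ cells and compare germline-only with single-tissue somatic depletion. The evidence for this leak is limited and labs report mixed results, so check germ cell fluorescence if you later tag such a protein.

Your factor, however, is absent from germ cells throughout the treatment period, according to two detection methods. Any TIR1 there has nothing to remove. Your controls also cover effects of the tag, the driver and auxin itself.

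Go ahead with the usual reading. Report that somatic depletion reduces the progenitor pool non-autonomously, and show the expression time course beside the phenotype. You need tissue-specific drivers only if you want to distinguish intestine from hypodermis.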